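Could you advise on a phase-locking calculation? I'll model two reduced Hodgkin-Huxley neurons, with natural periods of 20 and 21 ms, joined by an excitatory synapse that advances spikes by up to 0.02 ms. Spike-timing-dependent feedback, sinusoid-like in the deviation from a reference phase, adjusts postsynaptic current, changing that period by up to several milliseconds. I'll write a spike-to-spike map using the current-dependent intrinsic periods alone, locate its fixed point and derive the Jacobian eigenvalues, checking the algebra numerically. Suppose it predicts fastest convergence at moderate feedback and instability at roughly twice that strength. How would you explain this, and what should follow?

This is the ordinary behaviour of feedback applied once per cycle: weak feedback undercorrects, moderate feedback removes the error almost at once, and strong feedback overshoots so far that the error grows. Your map should describe it well.

At the fixed point, the adjusted current makes the postsynaptic period equal the presynaptic one, cancelling the 1 ms mismatch. In the simplest form of the map, a small timing error is multiplied each cycle by λ = 1 − g, where g is the change in period per unit timing error. For g between 0 and 1, the error decays steadily. At g = 1, it vanishes in one step to first order. Between 1 and 2, it alternates in sign while shrinking, and beyond 2 it grows because λ has passed −1. That gives your factor of two. If current is a separate state variable, the equivalent requirement is that both eigenvalues stay inside the unit circle.

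The map omits the synapse's direct effect on spike timing, so its size deserves a quick estimate. An advance of 0.02 ms is only 2% of the mismatch and cannot lock these neurons by itself. Stability depends on its slope, which, for a smooth response over a 20 ms cycle, is roughly 0.02 × 2π/20, or 0.006. Even a slope several times steeper would shift the optimal and critical gains, near 1 and 2, by only a percent or two. You can safely leave it out.

Next, plot the largest eigenvalue magnitude against feedback strength, and iterate the map from small perturbations below, at and above the optimum. Just beyond a crossing at −1, look for alternating long and short intervals, the signature of period doubling. Then vary the starting phase to map the basin of attraction, since sinusoidal feedback is restoring over only part of the cycle. For fast, robust locking, work at or slightly below the optimal gain.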